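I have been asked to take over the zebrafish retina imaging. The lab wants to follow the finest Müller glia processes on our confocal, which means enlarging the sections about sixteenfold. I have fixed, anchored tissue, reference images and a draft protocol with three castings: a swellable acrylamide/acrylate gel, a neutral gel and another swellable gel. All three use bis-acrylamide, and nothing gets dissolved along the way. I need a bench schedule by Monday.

What will each new solution meet when it soaks in? It will meet a gel in which some bis reacted at just one end. The spare vinyl groups can join the growing chains, so the draft would stitch my networks together, which should restrict swelling or make it patchy. Extra rinses won't help, since those groups are part of the gel. I have to use them up while no monomer is around.

So, once the first gel has expanded, I'll rock it in 0.2% ammonium persulfate and 0.2% TEMED in pure water for 2.5 hours at 37 °C. Two 30-minute water washes follow, at 37 °C and then room temperature, so that stray initiator doesn't set the next mix early.

The neutral gel stays, or the ionic monomer would roughly halve my sample's width. It brings fresh vinyl groups, though, so I'll repeat the bath and washes after it and check my fluorescence.

I don't know how much I'll gain. I'll leave neighboring sections untreated and compare scale, distortion and glial continuity against the reference images.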